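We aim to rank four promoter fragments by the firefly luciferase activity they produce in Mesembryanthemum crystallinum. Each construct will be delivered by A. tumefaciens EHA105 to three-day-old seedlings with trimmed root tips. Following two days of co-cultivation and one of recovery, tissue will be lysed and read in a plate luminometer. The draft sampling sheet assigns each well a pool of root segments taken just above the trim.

The trimmed root is being treated as the expressing tissue, although with this strain and seedling age expression lies chiefly in cotyledons. Trimming improves transformation without making roots stain for GUS, so root lysates could leave all four promoters near background. We will keep the trim and lyse pooled cotyledons instead, excluding other organs that would probably dilute the activity. Because this distribution rests on limited staining evidence, we will first verify it in intact, unsectioned seedlings from a matched infection with an intron-containing GUS reporter.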